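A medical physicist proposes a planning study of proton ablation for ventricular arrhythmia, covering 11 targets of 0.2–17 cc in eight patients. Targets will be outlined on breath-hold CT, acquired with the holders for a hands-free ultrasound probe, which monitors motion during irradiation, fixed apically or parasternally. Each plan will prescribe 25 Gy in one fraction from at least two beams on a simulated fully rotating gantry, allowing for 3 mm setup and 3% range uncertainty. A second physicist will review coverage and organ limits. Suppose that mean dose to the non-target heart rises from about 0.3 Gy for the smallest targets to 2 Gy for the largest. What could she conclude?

Besides monitoring motion, the probe and its holder occupy space that a beam might need, and they would alter proton range if traversed. To explain your trend, avoiding them would have to force much longer paths through the heart, particularly for large targets. But they cover a small patch of chest, and a full gantry leaves many alternative approaches for beams that stop just beyond the target. An individual plan might lose a preferred angle, but any resulting coverage or organ problem would show at review. Provided clearance includes the probe body, I would not expect this to drive the result.

The breath-hold scan also does more than sharpen the outlines, since it represents a beating heart as stationary. A 3 mm setup allowance does not necessarily cover cardiac motion, so delivery may need gating or larger margins. That could raise the absolute doses, proportionally most for small targets, but is very unlikely to erase a nearly sevenfold difference.

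The size of that difference makes geometric sense. Treated as spheres, the targets have radii of about 4 and 16 mm. Adding a rough 5–10 mm for robustness and penumbra turns their 85-fold volume ratio into an irradiated-volume ratio of about 7–14. Likewise, roughly 50 cc of surrounding tissue receiving the equivalent of the full 25 Gy in a 700 cc heart gives a mean near 1.8 Gy.

She can reasonably conclude that larger targets cost more dose to the remaining heart, much less than proportionally, while the planned mean stays at about 1–8% of the prescription. Target location will contribute scatter. If coverage and organ limits pass review, that supports dosimetric feasibility with the ultrasound arrangement in place. Clinical safety would still depend on delivery under motion and on local doses to coronary arteries, valves and conduction tissue.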